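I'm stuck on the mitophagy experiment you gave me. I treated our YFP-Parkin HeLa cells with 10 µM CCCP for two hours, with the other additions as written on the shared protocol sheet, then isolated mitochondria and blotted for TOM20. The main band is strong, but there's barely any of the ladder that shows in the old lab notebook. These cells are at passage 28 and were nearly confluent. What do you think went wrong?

My first suspicion is weak Parkin activation, since two hours of CCCP should normally start to reduce the main TOM20 band. Before another prep, image the YFP after an hour of CCCP. Most cells should show it on mitochondria.

1. If many cells are dim, the line has lost expression. Thaw an early vial or sort for YFP.
2. If YFP stays diffuse, depolarisation is probably inadequate. Use cells at 60 to 70% confluence and fresh CCCP at 10 to 20 µM, or switch to 10 µM oligomycin plus 4 µM antimycin A.
3. If Parkin moves normally, the chains may be coming off during isolation. Put 20 mM fresh NEM in every buffer and work quickly on ice.
4. Check whether the sheet's additions include MG132 or a p97 inhibitor such as NMS-873, and when they go in. A long MG132 pretreatment can drain free ubiquitin and blunt the ladder. Blocking p97 beforehand may do the same, though this varies between systems, so check with the comparison below. Adding 10 µM MG132 together with CCCP should protect modified TOM20 with less depletion.

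Next, run CCCP alone against CCCP plus the sheet's additions at 0, 30, 60 and 120 minutes, lysing directly in hot SDS buffer. Blot for TOM20, phospho-Ser65 ubiquitin and MFN2, which responds earlier. A ladder only with CCCP alone implicates the additions, while ladders in both point to the isolation. Take a long exposure too, because the TOM20 ladder is much fainter than the main band.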